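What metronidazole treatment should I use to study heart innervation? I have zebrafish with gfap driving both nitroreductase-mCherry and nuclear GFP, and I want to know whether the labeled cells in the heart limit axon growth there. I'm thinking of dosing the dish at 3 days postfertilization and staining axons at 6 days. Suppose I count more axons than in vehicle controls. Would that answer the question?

Best answer: Your promoter puts nitroreductase in the central nervous system as well as the heart, so dosing the dish attacks both populations. Extra axons could then reflect either loss.

Use the caudal vein instead. In these fish, injected metronidazole ablates the cardiac cells and increases cardiac axon counts, much as laser ablation does. The retina shows no detectable loss, although that observation comes from a thin set of brightness measurements, and the larvae may have been selected for it beforehand.

Start with a 10 mM solution kept in the dark. Your day 3 timing is fine, and controls should receive a DMSO injection. Before fixing anything, quantify mCherry in every heart and retina. Discard any treated larva unless its cardiac signal is below control levels and its retinal signal is unchanged.

Also set aside undosed siblings for day 5 laser ablation of the same heart cells, aiming at gfap-negative cardiac spots in their controls. Expect extra axons there too, which shows that the increase requires neither the drug nor central nervous system ablation. Stain all four groups on day 6 and base your answer on that agreement.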